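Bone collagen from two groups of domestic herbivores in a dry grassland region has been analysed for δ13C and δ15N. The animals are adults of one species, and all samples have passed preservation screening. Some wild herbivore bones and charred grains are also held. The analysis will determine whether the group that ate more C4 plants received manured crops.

The primary outcome will be the residual R = (δ15N of group 2 − δ15N of group 1) − D × (f2 − f1). A direct comparison of means could overstate manuring, because wild C4 herbs may carry more nitrogen-15 than the C3 herbs beside them.

Here f is the dietary C4 fraction inferred from δ13C, converted to a share of dietary nitrogen if the forages differ in nitrogen content. D is the diet-weighted δ15N difference, C4 minus C3, within unmanured sites. Lacking local plants, we will adopt 2.3‰ for grassland resembling semi-arid northern China and vary it over 1–5‰ to cover species composition. The interval for R will incorporate errors in D, both diets and both means.

An interval spanning zero will mean that natural grazing suffices, without excluding foddering. One wholly above zero will admit manuring, aridity, dung on pasture or physiology as explanations.

Support for a positive D varies between regions. We will rerun with zero and negative values, and check against the grains and the wild herbivores' slope of δ15N on f.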